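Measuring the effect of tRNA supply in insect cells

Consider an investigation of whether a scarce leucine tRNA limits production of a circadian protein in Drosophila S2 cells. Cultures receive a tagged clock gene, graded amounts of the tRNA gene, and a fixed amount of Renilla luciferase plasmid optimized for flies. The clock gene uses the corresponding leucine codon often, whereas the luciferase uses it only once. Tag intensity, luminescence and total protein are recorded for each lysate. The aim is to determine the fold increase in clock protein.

Most workers would begin by dividing tag intensity by luminescence, reasoning that one codon could hardly make the luciferase sensitive. Decoding rules cannot provide that assurance. In human HEK293 cells, for example, additional tRNA-Thr(UGU) increases an optimized GFP whose threonine codons are almost all assigned to a different tRNA. A reference that triples would make the target's fold change appear three times too small.

Use total protein as the denominator instead:

Fold change = (tag/total protein at a given dose) ÷ (tag/total protein without added tRNA).

An endogenous protein will also serve once it has been shown to be stable against total protein. Apply the equation separately to luminescence, and accept the luciferase as a normalizer only if it remains constant across the series. Average several independent transfections, as this calculation does not remove variation in DNA delivery.

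Whether insect cells behave like HEK293 cells in this respect is uncertain, and scarcity alone does not predict a response. Test the combination directly by titrating the leucine tRNA with luciferase in the absence of the clock gene, using an unrelated tRNA for comparison.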